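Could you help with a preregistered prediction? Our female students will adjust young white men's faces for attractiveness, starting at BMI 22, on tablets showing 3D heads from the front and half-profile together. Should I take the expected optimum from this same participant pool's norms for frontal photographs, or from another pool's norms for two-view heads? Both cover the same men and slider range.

Each source differs from your experiment in one respect, and its error bar is silent about procedures it never varied. Internal checks can look excellent while an answer depends on the method. Chemists meet this when a calculation of a ring's magnetic character passes its diagnostic yet disagrees, unexplained, with another method.

Your method is the display, and the photographic norms would have you predict slimming that is unlikely to appear. Empirically, women set these faces about 1.4 BMI units heavier in two-view 3D, for unknown reasons, whereas rater groups differ by only 0.1 to 0.2.

Use the other pool's 3D norms. Preregister a mean near 22, state the format, and plan to inspect trial distributions, because indifferent responding could give that mean too.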